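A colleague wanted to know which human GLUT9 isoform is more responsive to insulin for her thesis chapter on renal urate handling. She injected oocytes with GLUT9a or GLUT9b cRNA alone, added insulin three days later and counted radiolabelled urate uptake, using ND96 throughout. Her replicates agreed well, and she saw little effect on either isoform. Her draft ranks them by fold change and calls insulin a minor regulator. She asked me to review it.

Neither conclusion is secure yet. She depends on the endogenous insulin receptor, whose effect on uptake can be largely concealed by ND96's 2 mM potassium. An apparently inert isoform may double or triple its uptake without potassium, overtaking the other in fold response.

She should repeat the experiment with the KCl replaced by equimolar NaCl during both the 30-minute insulin pretreatment and the 60-minute uptake at 25°C, confirming linearity. Expression can stay in ND96. She should also retain an ND96 assay arm and give each buffer its own no-insulin and water-injected controls.

The analysis needs changing too. Potassium removal can raise GLUT9b's baseline well above GLUT9a's, so similar gains in transport yield different ratios. Using background-corrected basal uptake B and stimulated uptake S, she should show S − B beside S/B and state the buffer.

A phospho-Akt blot would confirm signaling, and 50 μM LY294002, with and without insulin, would test PI3K dependence. Finally, the chapter should acknowledge that this artificial medium cannot establish which isoform responds more in the kidney.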